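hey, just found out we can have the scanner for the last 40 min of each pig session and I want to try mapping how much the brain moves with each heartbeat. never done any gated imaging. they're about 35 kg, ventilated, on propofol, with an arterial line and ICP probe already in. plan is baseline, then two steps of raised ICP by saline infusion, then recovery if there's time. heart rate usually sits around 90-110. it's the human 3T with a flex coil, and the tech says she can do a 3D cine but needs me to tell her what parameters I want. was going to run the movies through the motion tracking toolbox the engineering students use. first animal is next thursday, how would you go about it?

I'd run one short, retrospectively gated 3D balanced cine per condition and treat Thursday as a feasibility test.

1. Beforehand, confirm that the ICP probe and pressure transducer are cleared for 3T with your coil, since probes can heat. Have the tech test the protocol on a phantom with simulated gating.
2. Trigger from the arterial waveform if your monitor can feed the scanner. Otherwise use MR-compatible ECG or a pulse sensor on the tail.
3. Ask for a sagittal slab, 1.2 mm isotropic, 20 phases, minimum TR, a flip angle around 30 degrees and twofold acceleration, aiming for five minutes.
4. Secure the head, wrap the coil closely and shim tightly, because pig sinuses cause banding. If bands cross the brain, switch to spoiled gradient echo cine.
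5. Allow ten minutes for setup, ten for two baselines and eight per ICP step, including stabilisation. Drop recovery before the second baseline, which gives your noise floor.
6. Hold ventilation and propofol steady, and log ICP, arterial pressure and end-tidal CO2. Reset the gating window at each step, since raised ICP can change heart rate.

Expect motion of around a tenth of a millimetre or less, which ordinary trackers can miss. Have the students test the toolbox on known 0.02 to 0.2 mm shifts, and use phase-based optical flow if it fails. Coarse voxels can inflate that method's estimates, so keep voxel size fixed and trim coverage if time runs short. The limit in pigs is uncertain, so compare baselines at both sizes before going coarser.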